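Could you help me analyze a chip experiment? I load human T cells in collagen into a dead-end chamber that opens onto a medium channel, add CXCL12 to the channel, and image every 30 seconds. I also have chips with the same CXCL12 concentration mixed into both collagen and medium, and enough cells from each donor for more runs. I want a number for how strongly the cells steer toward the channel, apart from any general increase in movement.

Most importantly, do not automatically subtract the directional movement in chips with CXCL12 in both compartments. Equal added concentrations need not be equal free concentrations. If collagen adsorbs chemokine, a weak gradient still points toward the channel, and subtraction removes real steering. A drift of 0.5 µm/min would cost you half of a 1 µm/min response.

1. For every donor, put CXCL12 in the channel only (gradient), nowhere (baseline), both compartments (uniform), and the gel only (reversed).
2. Keep one frame interval and track stationary embedded beads. Jitter inflates speed at short intervals, while long intervals miss turns.
3. Fix one analysis window from pilot movies, since the response can fade.
4. Let x increase toward the channel. Calculate v = mean[x(t+Δt) − x(t)]/Δt, speed s = mean(step length)/Δt, and chemotactic index v/s.
5. Confirm that baseline v is near zero. Your steering estimate is v(gradient) − v(baseline), with confidence intervals across donors.
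6. Calculate chemokinesis, the gain in speed, as s(uniform) − s(baseline).
7. Report v(uniform) separately. If it is positive, v(gradient) − v(uniform) is conservative, and finding no difference does not rule out chemotaxis.
8. Check that reversed chips give negative v, showing that direction follows CXCL12. The magnitude need not match, because the cells' exposure histories differ.
9. Baseline cells may move too little to expose artifacts that depend on motility. Randomly rotate stimulated tracks about their starting points, away from walls and the gel edge, and recompute v many times. Your observed value should exceed that distribution.

Evidence for such drift is thin and comes from collagen droplets. Adsorption is untested, and consumption by cells or edge effects could contribute, so measure the drift in your chips instead of borrowing a correction. If there is none, or you verify that free CXCL12 is uniform, subtraction is reasonable.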